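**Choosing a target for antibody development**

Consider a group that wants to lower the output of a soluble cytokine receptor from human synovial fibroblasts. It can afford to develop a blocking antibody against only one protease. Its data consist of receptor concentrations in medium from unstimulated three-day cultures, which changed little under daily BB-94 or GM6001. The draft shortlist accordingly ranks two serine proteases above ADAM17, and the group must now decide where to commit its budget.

Deplete ADAM17 stably before ranking any target. Constitutive release over several days may rely on this enzyme while responding only weakly to high, regularly replenished doses of either inhibitor. A shortlist built on those drugs could send the whole budget toward the wrong protein. The discrepancy is unexplained and its generality is uncertain, so it must be tested in the fibroblasts themselves.

Use two or more independent lentiviral shRNAs, as transient silencing may not span the experiment. Carry untransduced, empty-vector and non-targeting cultures alongside them. Reasonable initial conditions are magnet-assisted delivery of one infectious unit per cell, followed by 48 hours each of expression, puromycin selection and recovery. Refine the puromycin dose from about 1.2 µg/ml with a kill curve.

Next, condition fresh medium for 72 hours. Verify depletion by western blot on the first and last days, distinguishing ADAM17 from nonspecific flanking bands. Assay the medium by ELISA, since cell-associated receptor may stay constant when shedding declines. After correcting for cell number, calculate fractional reduction = 1 − (knockdown ÷ non-targeting control). Include a minimum of three biological replicates and two isolates.

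Supporting evidence comes from parallel cultures given adenoviral TIMP-1, TIMP-2, TIMP-3 or empty vector. Inhibition confined to TIMP-3 is consistent with ADAM17, although not unique to it. TIMP-3 can induce apoptosis within 48–72 hours, and ADAM17 depletion may lower the tolerated dose, so titrate the virus while monitoring caspase-3 activity.

ADAM17 belongs on the shortlist if both shRNAs reduce release. It should be removed only when thorough, verified depletion has no effect and the confidence interval rules out a useful reduction. A lack of response to active TIMP-3 reinforces that decision. If silencing is poor or the shRNAs conflict, postpone the choice and repeat the work. Finally, dependence may be indirect, so any resulting antibody must itself be tested on receptor release.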